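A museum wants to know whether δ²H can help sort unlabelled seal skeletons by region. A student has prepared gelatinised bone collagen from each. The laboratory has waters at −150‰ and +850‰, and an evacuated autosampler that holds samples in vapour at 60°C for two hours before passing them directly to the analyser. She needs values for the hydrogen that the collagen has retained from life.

**1. How far apart should aliquots treated with the two waters be?**

They should differ by about 60‰. With this online treatment, about 6% of bone collagen hydrogen exchanges, with a range of roughly 5–10%, and the waters are 1000‰ apart. The widely quoted 17–25% would predict 170–250‰, but it rests mostly on offline methods and overshoots even when halved. Re-adsorbed moisture is a possible, unconfirmed reason. Findings differ among laboratories, so she should test the expectation on a few replicate pairs.

**2. How should she make and check the measurements?**

She weighs two 0.3–0.4 mg aliquots per seal into silver capsules. Each run also includes open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen. She flushes the loaded carousel at 200 mL/min for at least 20 minutes, evacuates it, and equilibrates each batch with one water for two hours at 60°C. After removing residual vapour, she analyses over chromium at 1100°C without admitting air.

The standards decide whether a run is good, and precision near 2.5‰ is achievable. A fraction of 5–6% needs no remedy. One near zero suggests failed vapour delivery, while one well above 11% suggests moisture or contamination.

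**3. Suppose a pair reads +38‰ and +98‰. What should she report, and what would assuming 20% do?**

The fraction is f = aliquot difference / (α × water difference), where α is the fractionation factor between exchangeable hydrogen and water. With α = 1, which she must state, f is 0.06.

For the light aliquot, δexchangeable = α(δwater + 1000) − 1000 = −150‰. She therefore reports δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f) = (38 + 9) / 0.94 = +50‰.

Assuming 20% would give (38 + 30) / 0.80 = +85‰, which is 35‰ too high. She should measure f for every seal, since 6% is not a constant either.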